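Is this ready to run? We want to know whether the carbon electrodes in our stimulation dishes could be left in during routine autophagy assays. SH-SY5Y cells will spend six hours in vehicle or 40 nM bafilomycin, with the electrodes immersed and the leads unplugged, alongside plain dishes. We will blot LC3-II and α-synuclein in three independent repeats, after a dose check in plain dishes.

The thing to ask of any inhibitor check is whether the real experiment adds a treatment that could undermine it unnoticed. Electrical stimulation is one such treatment: it can strip away most of bafilomycin's LC3-II accumulation, though nobody knows how. People who stimulate must therefore verify the block under stimulation, harvesting as it ends, before calling protein loss autophagy-independent.

That problem requires stimulation, and with unplugged leads you deliver none. Any effect of the immersed carbon itself is exactly what your comparison measures. So yes, go ahead. Confirm in plain dishes that bafilomycin raises LC3-II, harvest all arms at six hours, normalise to a loading control, and compare the drug-minus-vehicle difference between the two kinds of dish.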